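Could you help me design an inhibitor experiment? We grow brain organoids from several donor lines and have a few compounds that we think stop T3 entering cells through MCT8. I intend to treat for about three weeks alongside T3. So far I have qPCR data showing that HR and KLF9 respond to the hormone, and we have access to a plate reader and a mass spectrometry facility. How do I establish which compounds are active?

Make loss of T3 from the medium your primary readout. Screening for reduced HR or KLF9 could throw away active compounds, because chronic silychristin, the reference MCT8 inhibitor, can raise both above T3 alone. The deiodinase inhibitor iopanoic acid does likewise, so expression settles neither activity nor mechanism.

1. Prepare vehicle wells, 20 nM T3 wells with and without organoids, and wells combining T3 with each candidate, 100 µM silychristin or 30 µM iopanoic acid. Give inhibitors a 24-hour head start, then maintain them with T3.

2. Harvest medium at a constant interval of 48–72 hours after the last full replacement. Use six to ten organoids in 4 mL for LC-MS/MS. Single organoids in 96-well plates suit a T3 ELISA.

3. Work out depletion = 1 − (T3 with organoids / T3 without organoids). Most of the T3 should vanish without inhibitor, and an active compound will leave more behind.

4. Keep only runs where the positive control clearly lowers depletion. A drop of about half is a reasonable expectation, but derive thresholds from pilot batches of each donor line. Rule out tissue loss by measuring size and apoptosis.

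5. Have the facility quantify 3,3′-T2 and 3′-T1, since T2 alone can mislead. Among compounds that lower depletion, an unchanged T2 / (T2 + T1) suggests the transport effect you want. A share around nine tenths or higher suggests deiodinase inhibition.

6. Add up the metabolites and compare them with the missing T3. After short exposures, a quarter to a half may be unaccounted for.

7. Use qPCR only as corroboration. Also count SOX2-positive nuclei, whose fraction should decline less under T3 when an inhibitor is present. Bulk SOX2 RNA is no substitute.

The supporting evidence is narrow and involves high concentrations, so off-target effects remain possible. Recheck the direction of each response before moving to lower doses, T4, genetic MCT8 loss or barrier models.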